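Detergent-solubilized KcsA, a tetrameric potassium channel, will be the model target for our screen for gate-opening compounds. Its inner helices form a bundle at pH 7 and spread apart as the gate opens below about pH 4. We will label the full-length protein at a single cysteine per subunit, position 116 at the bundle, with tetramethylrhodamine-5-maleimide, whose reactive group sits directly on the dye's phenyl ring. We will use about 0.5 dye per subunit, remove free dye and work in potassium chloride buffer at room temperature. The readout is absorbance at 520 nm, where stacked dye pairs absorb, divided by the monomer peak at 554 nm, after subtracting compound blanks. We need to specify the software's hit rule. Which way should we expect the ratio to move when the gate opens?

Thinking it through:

The ratio rises with the fraction of dyes that are stacked, so I need to know which state lets them stack. It is tempting to say that spreading helices pull dyes apart. That holds for dyes on flexible peptides, which can turn freely to meet each other. Can these dyes do that? With the maleimide directly on the phenyl ring, each is a fairly rigid stalk holding its chromophore roughly 10 Å from the attachment point.

What spacing would such a pair need? The phenyl ring stands nearly perpendicular to the chromophore, so rhodamines stack most comfortably with their phenyl groups pointing away from each other. Two opposed stalks put the attachment points roughly 15 to 20 Å apart. The cysteines can therefore be too close for stacking, as well as too distant.

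Where does position 116 fall? In the closed bundle, I estimate that neighbouring sites are about 10 Å apart, with packed helices between them forcing the stalks outward. Opening should take neighbours to around 15 Å or somewhat more, and make room between the helices. Could they overshoot? The full-length protein keeps its cytoplasmic bundle, which restrains the spread, so they probably stay within reach.

Would partial labelling spoil this? At half occupancy, eleven of sixteen tetramers carry at least two dyes, which is plenty. Lone dyes shrink the change without reversing it. Could acid alter the dye itself? Its absorbance is fairly steady from pH 7 to 4, although its carboxyl group begins to protonate toward the bottom of that range. That should not affect wells screened at neutral pH.

I expect the 520/554 ratio to rise on opening, so a rule that flags decreases risks discarding real openers. I am only moderately sure, because the geometry is approximate. Set the rule provisionally to flag increases, and confirm the sign before locking it by comparing the labelled channel at pH 7 and just below pH 4.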